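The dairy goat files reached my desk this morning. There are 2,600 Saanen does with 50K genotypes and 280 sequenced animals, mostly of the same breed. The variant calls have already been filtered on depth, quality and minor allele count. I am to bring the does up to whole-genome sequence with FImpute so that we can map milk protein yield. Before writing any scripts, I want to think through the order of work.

I should not simply load everything that passed. Site filters can leave stretches with a glut of sequence variants and hardly any chip markers, probably from duplications, misassembly or extreme polymorphism. The chip cannot separate haplotypes there. A few such megabases can bring down FImpute for a whole chromosome, and they tend to impute poorly even if it finishes.

My first job is therefore to count chip markers and sequence variants in non-overlapping 1-Mb windows and divide each count by its chromosome's median. I will flag marker-poor windows, ranking highest those that are also variant-rich. There is no validated cutoff, and known sheep coordinates tell me nothing reliable about goat positions.

Next I will run with the flagged windows left in, since odd density does not guarantee failure. If a chromosome aborts, I will take its most extreme block out of the reference, the does' genotypes and the map, renumber the marker indices and rerun. Asking for more memory comes after that.

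Then I need local accuracy, because chromosome averages will hide short bad stretches. I will split the sequenced Saanens into five folds, mask each to 50K while withholding it from the reference, and plot the mean correlation between true and imputed genotypes per megabase. Associations in windows below about 0.7 get a warning, and deleted intervals get reported as untested.

If crashes persist, I can use Eagle followed by Minimac3. It costs more computation, and its dosages are slightly more accurate, but it will not repair those regions. I would start by keeping R² above 0.4, then adjust that by plotting cross-validated accuracy against binned R², as the threshold is borrowed from sheep. I could lose roughly a third of intergenic variants and two thirds of missense variants, so I must look through the discards under any protein yield peak.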